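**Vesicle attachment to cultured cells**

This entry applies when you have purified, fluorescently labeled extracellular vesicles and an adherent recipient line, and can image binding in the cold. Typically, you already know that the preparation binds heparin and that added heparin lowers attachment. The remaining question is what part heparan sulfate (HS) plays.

Vesicles that heparin blocks can still bind better once HS is gone, because native HS can act as a barrier. Competition alone therefore cannot assign its role.

1. **Set detector gain on a digested pilot.** Aim for linearity across 0.1 to 5 times control. Fibroblast binding may double or triple, overwhelming settings chosen on controls.
2. Incubate cells with heparinases I and III (1.2 and 0.6 milliunits/mL, one hour, 37°C). Include mock and chondroitinase ABC treatments to assess specificity.
3. Treat vesicles separately at half strength overnight at room temperature, because either surface may hinder contact. Repurify them and their mocks by size exclusion.
4. Verify removal by cell immunostaining and vesicle ELISA, so that any outcome is interpretable.
5. Apply 5 × 10^10 vesicles/mL for one hour at 4°C to limit uptake. Wash, fix, and measure fluorescence per nucleus.
6. Report exp(mean(ln(treated/mock))), which weighs gains and losses evenly. Gains indicate obstruction, while losses indicate anchoring.
7. Repeat for every new source and recipient, since published findings conflict.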